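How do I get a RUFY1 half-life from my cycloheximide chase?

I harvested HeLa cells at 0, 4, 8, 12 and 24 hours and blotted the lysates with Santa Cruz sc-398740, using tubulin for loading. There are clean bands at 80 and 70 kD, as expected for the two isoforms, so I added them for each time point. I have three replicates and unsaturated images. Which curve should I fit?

Best answer: Remeasure before you fit anything. In HeLa, the 70 kD band from sc-398740 survives RUFY1 knockdown, so it is non-specific even though it runs where the short isoform should. Your sum mixes the decay of two proteins. If the unrelated one is stable and supplies half the starting signal, the curve will read 75% after one true half-life and level off at 50%.

Draw a box around the 80 kD band alone, and keep the lower band out of your background box too. On a bright-on-dark image, calculate S = area × (band mean − background mean). Divide by tubulin, then by the time-zero ratio from the same blot. If decay is first order, fit ln(fraction remaining) = −kt and take the half-life as ln(2)/k. Report this as the half-life of long-isoform RUFY1, since you have not measured the total.

Evidence on this cross-reaction is limited, so check your antibody lot with an siRNA targeting all isoforms. The signal inside your box should drop sharply.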